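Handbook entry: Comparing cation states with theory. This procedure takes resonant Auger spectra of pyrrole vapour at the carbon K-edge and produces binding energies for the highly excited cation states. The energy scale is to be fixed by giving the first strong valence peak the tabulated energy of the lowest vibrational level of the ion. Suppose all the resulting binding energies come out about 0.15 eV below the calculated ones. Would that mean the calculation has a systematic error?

The calibration alone could produce such an offset. At this edge, the vibrational origin of pyrrole's first band can become unidentifiable. Taking a vibrationally excited peak for it raises every kinetic energy and so lowers every binding energy.

1. Measure the valence region on resonance and several eV below, with identical slits and pass energy, so that the shapes are comparable.
2. Overlay the traces in binding energy using calibrated photon energies. Do not align peaks, since that conceals shifts.
3. Retain the origin if you can identify it, because its binding energy is independent of the ionisation route.
4. Otherwise, first try the 9.2 eV peak of the second band, whose envelope changes much less. Confirm that it stays measurable and in place. If neither band is stable, use a calibrant gas.
5. Add Δ = (hν − BE_ref) − KE_ref to the kinetic energies, using the reference's direct binding energy and measured kinetic energy. Count any shift and the reference's precision in the uncertainty.

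Judge the calculation only on the offset that survives these steps.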